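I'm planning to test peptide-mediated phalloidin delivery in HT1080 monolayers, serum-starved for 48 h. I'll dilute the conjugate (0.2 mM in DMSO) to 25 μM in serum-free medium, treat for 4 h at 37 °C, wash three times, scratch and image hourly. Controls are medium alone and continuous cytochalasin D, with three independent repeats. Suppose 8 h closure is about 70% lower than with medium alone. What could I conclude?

A 70% drop in closure is what I might expect if phalloidin reached the cytosol and stabilised actin, but I need to check what else the treated cells receive. Going from 0.2 mM to 25 μM is only an eightfold dilution, so the treatment contains 12.5% DMSO. The medium-only control contains none.

Could that account for an effect this large? Cells are usually kept at or below about 0.1–0.5% DMSO, and a few percent can already alter their shape, actin organisation and motility. At 12.5%, roughly 1.8 M, it exceeds the usual concentration in freezing medium. Four hours of that at 37 °C, on cells already starved for two days, is likely to cause membrane damage, rounding, detachment and considerable death. Three washes remove the solvent but do not reverse the injury, so DMSO alone could easily produce the whole reduction. It could also let phalloidin in through damaged membranes, meaning that even a real phalloidin effect would not show that the peptide delivered it.

Cytochalasin D does not help me separate these explanations, because it only shows that the assay detects impaired migration. Adding a matched 12.5% DMSO control would reveal the damage, but would probably leave too few healthy cells for a useful comparison.

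I could conclude only that the treatment mixture impairs closure, most likely through solvent toxicity, and I could not claim peptide-mediated delivery. I would repeat it with a stock of 5–10 mM, if solubility allows, giving 0.5–0.25% DMSO at 25 μM, or exchange the conjugate into a compatible aqueous buffer. I would match the solvent across groups, include free phalloidin and peptide alone, and check viability at scratching and at 8 hours. Slower closure specific to the conjugate in an intact, viable monolayer would then support delivery.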